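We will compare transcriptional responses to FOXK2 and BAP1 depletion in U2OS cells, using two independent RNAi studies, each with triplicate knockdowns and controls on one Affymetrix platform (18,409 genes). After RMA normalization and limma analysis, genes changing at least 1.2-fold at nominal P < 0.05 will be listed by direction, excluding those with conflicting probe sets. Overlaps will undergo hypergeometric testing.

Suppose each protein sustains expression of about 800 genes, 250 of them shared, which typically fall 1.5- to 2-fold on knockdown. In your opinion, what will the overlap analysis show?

A hypergeometric test compares the observed overlap with that expected for two random lists of the same sizes. Two lists of 800 drawn from 18,409 genes would share about 35 by chance, so 250 represents roughly sevenfold enrichment.

The 1.2-fold cut-off is lenient, which raises the question of whether the verdict depends on it. That could happen if the true effects sat near the threshold or the overlap barely exceeded chance. Neither applies. Falls of 1.5- to 2-fold clear it comfortably, and triplicates analysed with limma should detect most of them at ordinary array noise. False positives from independent studies will mostly be different genes, and the test allows for the longer lists they create.

As a rough illustration, 80% detection in each study would recover 160 of the shared genes. Even if false positives swelled each list to 1,100, chance would predict only about 66 in common, still far below the observed count. Tightening the cut-off to 1.5-fold would shorten the lists but leave strong enrichment.

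I expect a highly significant overlap between the downregulated lists, roughly 150 to 250 genes and several times the chance expectation, with P far below 10⁻¹⁰. Nothing in the stated biology predicts comparable overlap among upregulated or oppositely changing genes. The analysis should correctly show that FOXK2 and BAP1 sustain a substantial common set of genes.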